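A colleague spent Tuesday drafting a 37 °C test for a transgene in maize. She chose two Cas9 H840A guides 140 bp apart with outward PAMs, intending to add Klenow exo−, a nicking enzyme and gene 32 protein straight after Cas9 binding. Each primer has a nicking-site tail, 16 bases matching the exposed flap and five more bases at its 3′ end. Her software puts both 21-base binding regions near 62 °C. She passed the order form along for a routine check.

I would hold this order, because those five extra bases are too few.

The 62 °C figure describes pairing across all 21 bases. Exponential growth, however, requires each primer to bind the strand made from its partner. That strand apparently ends where Klenow meets the other Cas9, which stays on the DNA. The 16 flap-binding bases then have nothing to pair with. Five base pairs will not hold at 37 °C, especially with gene 32 protein loosening duplexes, so I would expect linear copying at best.

Keep the tails and flap segments, whose melting temperatures matter little. Lengthen each 3′ end along the same strand toward the other site. Paste only the bases beyond the protospacer into a nearest-neighbor calculator, and keep adding until that piece exceeds 50 °C, usually at 15–25 bases.

Then sketch both first-round strands, stopping each at the opposite protospacer's inner edge, and confirm that the other primer still clears 50 °C on what remains. The stall is an inference, and running the short pair beside the redesigned pair would check the practical advice.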